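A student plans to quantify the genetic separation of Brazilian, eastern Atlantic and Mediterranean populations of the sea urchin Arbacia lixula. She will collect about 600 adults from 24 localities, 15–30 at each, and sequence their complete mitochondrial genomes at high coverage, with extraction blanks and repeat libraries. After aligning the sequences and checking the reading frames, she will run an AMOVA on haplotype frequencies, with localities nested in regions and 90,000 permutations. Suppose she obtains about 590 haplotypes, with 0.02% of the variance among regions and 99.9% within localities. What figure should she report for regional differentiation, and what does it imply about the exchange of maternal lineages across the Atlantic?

She should report a distance-based ΦCT, which still needs calculating. The 0.02% (FCT = 0.0002) says essentially nothing about transatlantic exchange.

Her AMOVA scores haplotypes only as identical or different. With 590 haplotypes among 600 urchins, almost every pair differs, whether they are neighbours separated by one mutation or distant animals separated by hundreds. Within-locality diversity is therefore nearly maximal, forcing the regional component towards zero even under complete isolation. More permutations cannot fix this.

She should rerun the AMOVA using pairwise nucleotide distances and build a haplotype tree. A distinct Brazilian clade with high ΦCT would indicate prolonged restriction of maternal exchange, whereas intermingled, closely related lineages would suggest recent exchange or shared ancestry.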